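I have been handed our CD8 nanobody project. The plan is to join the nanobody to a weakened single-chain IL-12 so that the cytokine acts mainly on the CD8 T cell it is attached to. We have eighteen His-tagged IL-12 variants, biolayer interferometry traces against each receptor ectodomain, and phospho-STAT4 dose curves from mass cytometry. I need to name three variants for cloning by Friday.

What can the nanobody actually supply? It holds the cytokine on a cell, so I want variants whose defect is holding on. My sensor traces describe one chain at a time. A variant could barely touch IL-12Rβ2 and signal poorly, yet still attach through IL-12Rβ1, leaving the nanobody little to add.

The missing measurement is therefore binding to intact cells with both chains. I'll titrate the unfused variants and wild type from 10 pM to 1 µM, detect the His tag by flow, check that wild type saturates, and subtract staining on receptor-negative cells. After confirming on activated T cells, I'll take three that have largely lost binding but still induce phospho-STAT4 at high doses. The p40 interface variants are my likeliest candidates.

The evidence for this rule is narrow and comes from PD-1 targeting, so I must test it with our nanobody. Each pick gets a matched irrelevant-nanobody fusion. Control EC50 divided by targeted EC50 should be well above one on CD8-positive reporters and near one on CD8-negative reporters.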